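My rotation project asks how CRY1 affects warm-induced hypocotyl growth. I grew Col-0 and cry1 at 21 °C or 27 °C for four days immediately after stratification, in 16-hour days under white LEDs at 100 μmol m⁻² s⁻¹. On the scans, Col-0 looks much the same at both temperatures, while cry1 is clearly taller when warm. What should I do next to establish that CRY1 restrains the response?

The size of the warm response, and even the direction of CRY1's effect, depend on the growth regime. Without long nights, CRY1 masks the response of young seedlings in bright light, which fits your scans. Simply repeating that experiment would support a conclusion about that regime alone.

Keep your long days and add two conditions for both genotypes. In one, assign temperatures from germination at about 10 μmol m⁻² s⁻¹. In the other, stay at 100, grow all plates at 21 °C for four days, and move half to 27 °C for another four. Expect warm Col-0 to be more than twice the control length in each, with cry1 now giving the smaller percent response. Try eight-hour days too, since wild type can roughly triple over a week even at 150.

Calculate 100 × (L27 − L21)/L21 from mean lengths, using at least 30 seedlings per group and three biological replicates. Show millimetres alongside, because tall controls shrink percentages. The reversal rests on one allele in one laboratory, so confirm it under your LEDs.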